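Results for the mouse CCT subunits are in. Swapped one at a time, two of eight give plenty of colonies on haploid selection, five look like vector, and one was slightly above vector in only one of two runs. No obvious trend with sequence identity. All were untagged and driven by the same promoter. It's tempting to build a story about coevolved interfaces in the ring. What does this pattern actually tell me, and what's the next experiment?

It tells you that two mouse subunits can work in an otherwise yeast ring, provided those colonies are true nulls. The other six are unresolved and do not yet implicate interfaces, because haploid selection can miss real rescue, for instance when background hides weak growth. Eight genes are also too few to make much of the missing identity trend.

How much plating misses varies between labs, so check next by dissecting at least 20 tetrads for each of the six, beside empty vector and each yeast CCT gene behind that same promoter. Allow a week on YPD. Recurring third or fourth survivors, even small ones, count as rescue if they carry the deletion and depend on the plasmid. Wherever the yeast gene fails in tetrads, a mouse negative is uninterpretable. Meanwhile, confirm both positives by PCR for loss of the native gene and by plasmid dependence.

Where only the yeast gene rescues in tetrads, take the explanations in this order:

1. Protein levels may be wrong, since one promoter does not guarantee equal amounts. Check with antibodies or mass spectrometry, then vary promoter strength or optimize codons. Keep them untagged, because terminal tags can disrupt CCT function.
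2. Rescue may be too weak for spores. Incubate for a week at 25 and 30 °C, and use a plasmid shuffle to bypass germination, starting with the borderline subunit.
3. Assembly may fail. Test whether the mouse protein migrates with the roughly 1 MDa complex on native gels. Incorporation without rescue points toward substrate handling or allostery.

For subunits that are soluble but excluded, add their mouse ring neighbors. Rescue by a contacting subunit, but not by a noncontacting one, would give your coevolution story real support.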